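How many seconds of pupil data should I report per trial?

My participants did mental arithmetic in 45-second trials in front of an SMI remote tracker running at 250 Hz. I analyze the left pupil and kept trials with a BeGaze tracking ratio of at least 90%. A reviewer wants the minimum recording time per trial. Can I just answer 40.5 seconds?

Best answer: That would claim a minimum you may not have. SMI's ratio treats blink time as tracked, and its blinks apparently have no upper duration, so lengthy dropouts can qualify. Even at 98%, over a third of one eye's signal can be absent.

In the raw left-eye export, count samples with positive diameter and no blink label. Divide by 250 for seconds, then by 45 for coverage. Start by excluding trials with blinks beyond five seconds, then report the remaining minimum. The typical discrepancy is unknown, so plot your coverage against the ratio.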